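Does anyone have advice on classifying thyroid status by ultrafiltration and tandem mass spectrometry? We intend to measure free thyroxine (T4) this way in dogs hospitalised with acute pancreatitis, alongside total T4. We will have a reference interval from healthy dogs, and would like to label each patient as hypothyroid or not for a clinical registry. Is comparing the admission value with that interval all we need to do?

**Best answer:** Add a sample after recovery before you label any dog hypothyroid. An interval from healthy dogs cannot tell you how often illness alone takes a patient below it.

With equilibrium dialysis, acutely ill dogs that have low total T4 can show low free T4 despite having no thyroid disease. Laboratories get very different results, with anywhere from under half to almost all of these dogs reportedly reading normal. Your technique may behave differently, so find out directly. A highly selective detector tells you how much T4 is in the filtrate, but cannot tell you why it is low.

Here is how I would set it up.

1. Measure both hormones at admission, keeping filtration conditions and sample handling consistent. Enter low results as pending.
2. Invite back every dog with low total T4, including those with normal free T4. Recalling only the low readers would distort your estimate.
3. Reassess them when they are well, with an examination and a repeat thyroid panel. Two to four weeks after discharge is a reasonable choice, although other timings may serve equally well. Dogs that stay ill or never return remain unclassified.
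4. Gather about 20 that prove to have normal thyroid function, and calculate the fraction whose admission free T4 was normal. If an outside laboratory runs your assay, ask first whether it already has this figure.
5. Keep dogs with normal total T4 out of that denominator. By dialysis they nearly always test normal, so mixing them in can conceal poor performance where you need the test.

If nearly the whole group reads normal, admission testing will help you avoid false labels, though lows still need repeating. If many read low, move testing to the recovery visit wherever you can.

For your registry, budget for that visit now and assign the hypothyroid label only after it.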